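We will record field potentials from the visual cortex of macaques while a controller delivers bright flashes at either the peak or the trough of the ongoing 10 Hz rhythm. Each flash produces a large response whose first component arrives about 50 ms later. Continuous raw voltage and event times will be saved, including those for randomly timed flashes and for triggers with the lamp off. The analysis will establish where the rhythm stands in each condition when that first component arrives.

Zero-phase estimates contain future signal, so conditions opposite at flash onset can appear nearly aligned at 50 ms, probably because later evoked activity leaks backward. We will therefore judge targeting at onset and will not count subsequent convergence as a miss. Raw windows ending at onset and at 50 ms will be Fourier transformed, with negative frequencies zeroed and positive ones doubled, multiplied by a causal 7.5–12.5 Hz filter's complex response, and inverted. The final sample's angle gives phase, largely reflecting prestimulus activity. Because leakage is unconfirmed here, we will test whether adding the average random-flash response to lamp-off trials produces zero-phase convergence.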